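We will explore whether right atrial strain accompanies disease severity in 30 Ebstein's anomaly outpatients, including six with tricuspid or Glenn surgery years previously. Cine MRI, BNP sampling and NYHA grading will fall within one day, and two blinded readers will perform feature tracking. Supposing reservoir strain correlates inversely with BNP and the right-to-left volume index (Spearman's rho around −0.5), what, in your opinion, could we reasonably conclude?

Reservoir strain measures fractional lengthening of the atrial wall, so it responds to starting size, regurgitant filling and annular motion as well as tissue properties. The volume index includes right atrial volume in its numerator, and a larger atrium stretches proportionally less for the same inflow. Some inverse correlation could therefore appear even with healthy atrial muscle. This limits mechanistic claims, but enlargement is itself part of disease severity, and BNP provides support that shares no measurement with the images.

Previous surgery could lower strain through scarring or altered loading, and operated patients might also be sicker. If no relationship existed within either group, however, those six would need to occupy almost the six lowest strain ranks and the six highest severity ranks to generate a rho near −0.5. That is unlikely, particularly since repair or a Glenn connection tends to reduce right heart volume. Surgery would more plausibly blur the relationship. Marking these patients on the scatterplots and recalculating for the 24 unoperated patients would show its influence.

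The reasonable conclusion is that lower right atrial reservoir strain is moderately associated with greater neurohormonal activation and right heart enlargement in these outpatients. The estimate is imprecise, with a rough 95% interval of −0.2 to −0.7. It supports strain as a candidate marker of severity, without establishing intrinsic atrial disease, causation, prognostic value or information beyond atrial size. Any link with symptoms would need to come from the NYHA comparison itself.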